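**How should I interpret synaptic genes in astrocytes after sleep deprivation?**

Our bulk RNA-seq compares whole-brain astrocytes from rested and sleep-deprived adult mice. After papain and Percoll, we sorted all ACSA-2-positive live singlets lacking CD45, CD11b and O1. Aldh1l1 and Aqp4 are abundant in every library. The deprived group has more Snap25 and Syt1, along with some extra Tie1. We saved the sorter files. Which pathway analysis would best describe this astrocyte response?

Check what went into the tubes before running pathways. Neuronal and endothelial genes rising together is what you would expect if the deprived samples contained more ACSA-2-intermediate events. Those events get through your exclusions and bring both types of RNA. Poor neuronal survival is no safeguard, since nucleus-free fragments can be scored as live singlets.

In your saved files, separate ACSA-2-high from ACSA-2-intermediate events, using their contrasting forward and side scatter profiles to guide the split. For each mouse, calculate:

Intermediate fraction = intermediate events / all collected events

Plot this against treatment and against log2 transcripts per million for Snap25, Syt1, Tubb3, Pecam1 and Tie1. If it tracks either treatment or those markers, your hits may reflect sort composition. The evidence is too thin to supply a correction factor, and correlation alone will not settle the matter.

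Validate with fresh sorts of only the high population, gated alike in both groups and checked by qPCR against broad sorts and unsorted suspension. Both contaminant signals should become very low. Because strict gating may miss dim astrocytes, in situ hybridization is a useful second check.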